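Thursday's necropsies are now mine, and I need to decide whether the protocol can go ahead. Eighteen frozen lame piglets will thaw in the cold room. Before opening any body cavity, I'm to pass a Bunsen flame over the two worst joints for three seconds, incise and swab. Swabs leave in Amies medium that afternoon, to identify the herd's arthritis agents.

Everything rests on one fleeting treatment of an uneven barrier that I then cut through. Anything tucked out of its reach can travel inward and be reported as if it had started there.

Bristles and skin folds probably provide that refuge, and thawing may let the survivors' numbers build beforehand. I should expect over half the cultures to be mixed, obscuring pathogens and lending skin staphylococci undeserved importance.

It isn't ready, then. I'll remove dirt and put 70% alcohol on each site before flaming, letting it evaporate and moving the bottle and wipes off the bench. The support for this is modest, and perhaps a third of cultures will still be mixed. I'll therefore add a normal-looking opposite joint wherever there is one, sample it first, and judge each organism against how often it turns up in those controls.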